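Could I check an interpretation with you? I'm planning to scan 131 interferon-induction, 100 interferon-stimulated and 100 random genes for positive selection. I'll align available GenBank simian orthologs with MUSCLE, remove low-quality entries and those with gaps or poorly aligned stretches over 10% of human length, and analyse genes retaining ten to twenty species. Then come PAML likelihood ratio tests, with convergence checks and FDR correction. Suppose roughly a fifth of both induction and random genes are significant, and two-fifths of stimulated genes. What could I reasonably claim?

The random genes give you the baseline, so the comparison is about 40% against 20%. If most genes survive filtering, that gap is roughly three standard errors, which is unlikely to be chance. You can confirm it with Fisher's exact test on the retained counts.

Could alignment errors produce it? PAML can mistake misaligned codons for selection, but errors would have to create about twenty extra hits specifically among the stimulated genes. Simian coding sequences generally align well, you remove the poor entries, and all three sets pass through the same pipeline, so that seems unlikely. If anything, discarding the most divergent sequences should lose some real signal.

For induction versus random genes, the uncertainty is roughly ten percentage points either way, so a small difference could go undetected.

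You could reasonably claim that, among the genes analysed, interferon-stimulated genes show evidence of positive selection in simians about twice as often as random or induction genes, while induction genes show no detectable enrichment. That is consistent with stronger evolutionary conflict between viruses and interferon's downstream effectors.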